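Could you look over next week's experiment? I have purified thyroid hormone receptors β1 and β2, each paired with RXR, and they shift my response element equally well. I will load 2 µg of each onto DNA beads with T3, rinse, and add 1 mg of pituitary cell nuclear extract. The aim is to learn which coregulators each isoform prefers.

Find a separate dose for each heterodimer first. Extra receptor can lower coactivator yield, even on rinsed, unsaturated DNA, and matching gel shifts can conceal optima several-fold apart. Nobody knows how widespread this is, so test both.

1. Run your entire protocol with no receptor and with twofold steps spanning about 0.06 to 4 µg, holding everything else constant.
2. Probe for SRC-1, a known partner of both.
3. Take each isoform's lowest dose with near-peak signal above background, widening the range if either end is best.
4. Compare candidates at those doses, however unequal.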